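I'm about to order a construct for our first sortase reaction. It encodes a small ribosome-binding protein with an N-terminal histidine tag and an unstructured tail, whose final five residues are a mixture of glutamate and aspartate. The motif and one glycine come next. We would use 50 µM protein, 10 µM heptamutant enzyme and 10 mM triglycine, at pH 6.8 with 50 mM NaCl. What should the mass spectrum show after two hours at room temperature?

Your design relies on disorder alone to make the recognition site usable. Disorder helps an enzyme get to a site, but the site still has immediate neighbours, and unfavourable ones can hold back the reaction.

Yours are five acidic residues, an arrangement that can leave sortase ligation incomplete at four hours under these very conditions. One possible reason is that they make it harder for the motif's leucine to settle into the hydrophobic pocket. At two hours, expect a peak of unreacted protein alongside any product. On a first attempt, you might well decide that your enzyme was faulty.

As you haven't ordered yet, add one glycine between the acidic residues and the motif. The glycine after the motif doesn't do this job, so have both. Then allow four hours, and expect more than 90% product. If time matters more than staying near the native sequence, use a ten-residue glycine-serine spacer, which should leave no starting material by 30 minutes.

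Either way, sample a small reaction every half hour. In the deconvoluted spectra, divide the product area by the combined areas of product, substrate and any hydrolysed protein, counting acetonitrile adducts at +41 Da with their parents. Stop when that fraction no longer climbs.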